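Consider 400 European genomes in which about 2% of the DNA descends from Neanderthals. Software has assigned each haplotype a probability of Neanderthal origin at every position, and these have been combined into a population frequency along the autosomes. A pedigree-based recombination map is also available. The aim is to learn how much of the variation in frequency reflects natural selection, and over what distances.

After t generations, tracts average about 1/t Morgans, or 1/(tr) bases at a local rate of r Morgans per base. With t = 2,000 and r = 10⁻⁸, that is 50 kb.

Let f be true frequency and d the fraction detected. Ignoring false positives, the map estimates m ≈ df. Short tracts offer less evidence, so d falls as r rises. Three consequences follow.

First, more genomes make m converge on df, leaving the error intact. Second, even if f is unrelated to r, m declines with r, opposing the positive relationship expected from selection against introgression. Third, each caller and threshold has its own d, so comparing them exposes errors they do not share.

We therefore need several callers, each summarized by posterior means and thresholded calls. Since their agreement depends on scale, and window averages retain all broader variation, we also need local differences.

Put every map and log recombination on a uniform grid. At every position within a chromosome, for block sizes of 1, 2, 4 and further doublings, calculate

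w = (right block mean − left block mean)/2.

These are maximal overlap Haar wavelet coefficients. A scale's variance is mean(w²), and two signals with coefficients w and v have

ρ = mean(wv)/√[mean(w²) mean(v²)].

Combine chromosomes containing that scale by length, and jackknife them for uncertainty.

Evaluate ρ between maps first. Agreement is typically weak near the tract length and good only beyond several megabases, although no universal cutoff exists. Then evaluate it against recombination. Because covariances add, a scale holding variance shares p and q contributes ρ√(pq) overall, alongside among-chromosome and leftover scaling terms.

Drift does not systematically track recombination, so where results withstand changes of caller and threshold and a check on gene density, ρ² roughly bounds selection's share of variance from below. Negative fine-scale values remain suspect because d alone can generate them, though this argument cannot exclude real selection.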